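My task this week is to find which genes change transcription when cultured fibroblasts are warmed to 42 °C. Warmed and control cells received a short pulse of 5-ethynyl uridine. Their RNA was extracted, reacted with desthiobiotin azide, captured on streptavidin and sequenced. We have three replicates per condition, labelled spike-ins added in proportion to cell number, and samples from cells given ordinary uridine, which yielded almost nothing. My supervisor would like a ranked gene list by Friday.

Could the desthiobiotin be selecting the wrong RNAs? That worry belongs to photoprobes that already carry it during irradiation, when weak contacts from the tag or linker can become permanent. Here, polymerases incorporated the label, the tag arrived after extraction, and nothing was photocrosslinked. The ordinary-uridine samples also show that little RNA comes down without the label. I can proceed normally. I'll count reads per gene, normalize to the spike-ins, test warmed against control replicates with correction for multiple testing, and rank the significant genes by fold change.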